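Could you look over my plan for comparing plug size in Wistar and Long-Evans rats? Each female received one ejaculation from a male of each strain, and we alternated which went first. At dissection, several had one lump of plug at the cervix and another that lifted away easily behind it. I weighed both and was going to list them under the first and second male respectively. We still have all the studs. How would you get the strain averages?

Base the averages on new single matings, after resting each stud for at least a week. Your front lump may include the second male's material, as can happen in bank voles despite a clean separation. Your assignment would then shortchange him and inflate his rival's retained material by the same unknown amount. Keep the positions, weights and totals, but mark both males' plug masses as missing for those females and report the number excluded. Evidence for mixing is limited, and checking its frequency in your rats would require isotope-labelling one rival.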